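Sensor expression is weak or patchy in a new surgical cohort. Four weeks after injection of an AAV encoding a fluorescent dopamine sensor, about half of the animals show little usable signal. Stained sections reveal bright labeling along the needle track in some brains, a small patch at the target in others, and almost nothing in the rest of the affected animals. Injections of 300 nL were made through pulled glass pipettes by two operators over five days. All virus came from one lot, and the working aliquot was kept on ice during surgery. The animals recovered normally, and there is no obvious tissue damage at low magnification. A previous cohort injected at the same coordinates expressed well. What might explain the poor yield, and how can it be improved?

This is most likely inconsistent delivery. Labeling along the track suggests reflux, a small patch at the target suggests a partial injection, and almost nothing suggests a clogged pipette or air or a leak in the line. Loss of titer in an aliquot reused over five days comes next, followed by depth or leveling errors, which can send virus into the ventricle.

To separate these, sort the animals by operator, day, pipette and surgical order. Clustering by operator or pipette points to technique, while a decline across days implicates the aliquot. Check where the tracks end, and stain with anti-GFP if your sensor is GFP-based and you haven't already. Good expression in the other half makes a bad lot unlikely.

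For the next cohort, use tips of about 20 to 30 µm, beveled if possible, and remove all bubbles from an oil-filled system. Level the skull, nick the dura, and have both operators zero depth at the same landmark. Lower slowly, inject at 50 to 100 nL per minute, wait ten minutes, and withdraw over a couple of minutes. Above all, mark the meniscus and watch it move, because the pump display only reports what was commanded. Eject a tiny droplet before and after each injection, and replace a blocked pipette rather than forcing it clear in the brain.

Store the virus in small, low-binding aliquots at −80 °C, use a fresh one each day, and spin it briefly before loading. AAV generally tolerates several days at 4 °C, but avoid refreezing it or storing it diluted.

Before committing more animals, have each operator inject dye or fluorescent beads and section the same day. If delivery looks good but expression stays weak, compare a fresh aliquot with a new lot in a few mice. If only coverage is lacking, inject 300 nL at each of two depths about 0.3 mm apart. Waiting longer is unlikely to rescue the nearly blank animals.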